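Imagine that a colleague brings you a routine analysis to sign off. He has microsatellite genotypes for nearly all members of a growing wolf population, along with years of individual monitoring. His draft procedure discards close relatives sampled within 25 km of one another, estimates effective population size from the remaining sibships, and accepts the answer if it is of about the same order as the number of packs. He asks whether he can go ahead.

The 25 km distance needs to change. He is right to remove nearby kin, because oversampled families bias effective size downward. But in almost fully sampled wolves, pruning at 25 km gives a sibship estimate roughly 40% lower than pruning at 10 km. The intuition that removing more siblings can only raise the figure fails in these data. Pruning within about one home range gives estimates close to the demographic value.

Why the wider setting lowers the estimate is unsettled. It might discard neighbouring breeders, or false sibships from a small marker panel might make the estimate fall with sample size. A demographic comparison reveals the bias either way. His pack count, however, approximates effective size too roughly to judge a pruning distance.

The revised procedure is as follows.

1. Divide the genotypes into five-year cohorts, with one record per individual in each cohort.

2. Simulate families from the population's allele frequencies and choose a relatedness cutoff for first-degree kin, using 0.45 as the starting value.

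3. Calculate relatedness and the distance between samples for every pair in a cohort.

4. Set the removal distance to about one home range, starting at 10 to 15 km. Remove one member of each pair that exceeds the cutoff and lies within that distance, until none remain. Keep relatives sampled farther apart.

5. Run COLONY with full likelihood and monogamy.

6. Use the monitoring records to calculate Ne = (kN − 1)/(k − 1 + V/k) for the end of each period. N is the number of territorial adults, and k and V are the mean and variance of the lifetime number of offspring that establish territories.

He should expect the two values to be close. Sign off the procedure with 10 km in place of 25 km and the demographic calculation in place of the pack count.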